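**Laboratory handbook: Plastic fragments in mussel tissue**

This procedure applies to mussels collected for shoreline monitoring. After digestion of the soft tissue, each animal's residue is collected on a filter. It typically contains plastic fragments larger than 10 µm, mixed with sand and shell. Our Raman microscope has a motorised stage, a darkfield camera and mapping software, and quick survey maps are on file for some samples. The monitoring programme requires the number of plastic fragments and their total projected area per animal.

Measure number and size on the camera image, and identify each fragment with one long spectrum. Clustering a quick map tends to undercount and loses even more area, because weak spectra, particularly at edges, receive no assignment.

1. **Load sparsely and clamp the filter flat.** Touching fragments merge in images, and an uneven filter drifts out of focus.
2. **Take darkfield photographs.** The smallest target should occupy more than about 50 pixels so that its outline is usable.
3. **Apply a light blur and a local threshold.** Compare each pixel with its Gaussian-weighted local mean minus a constant. Begin with a 49-pixel window for large objects and a separate 9-pixel pass for small ones. A single global threshold can overlook many fragments.
4. **Validate on several images marked by hand.** Choose the windows, constants and size boundary that minimise mean relative error in count, total area and summed Feret (caliper) diameters. Review omissions and false detections separately, since they can offset each other. All reported sizes depend on this step.
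5. **Collect about 20 s of signal at each centre and search the library.** This separates plastic from sand and shell. Shift the point well into the material on bent or hollow pieces, and sample several spots on some to confirm that one suffices.
6. **Add up the confirmed fragments and their image areas.** If N objects are too many, identify a random n and multiply both totals by N/n. Random choice avoids favouring conspicuous pieces.
7. **Check any survey map before quoting it.** Evidence from other laboratories is mixed, so establish recovery here. Superimpose the photograph, reunite split regions, take longer spectra from unlabelled objects, and divide mapped area by confirmed optical area. Flag unchecked maps as probably low.

Fragments that are barely visible or contain several materials may still need slow, finely spaced mapping.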